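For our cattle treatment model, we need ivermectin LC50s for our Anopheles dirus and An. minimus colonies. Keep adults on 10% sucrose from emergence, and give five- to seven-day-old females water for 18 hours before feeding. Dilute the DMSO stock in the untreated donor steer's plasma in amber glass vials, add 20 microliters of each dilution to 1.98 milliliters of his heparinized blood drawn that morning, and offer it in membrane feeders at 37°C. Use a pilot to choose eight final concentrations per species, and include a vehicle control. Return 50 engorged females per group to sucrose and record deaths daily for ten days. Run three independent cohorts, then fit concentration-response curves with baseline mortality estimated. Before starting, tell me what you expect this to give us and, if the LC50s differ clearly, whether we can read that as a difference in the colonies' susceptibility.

I expect two usable ten-day concentration-response curves, probably with LC50s in the range of a few to a few tens of nanograms per milliliter. My guess is that An. dirus will need more, though I am less sure of the ordering than of getting good fits, since the pilot should bracket each midpoint.

For a real difference to appear, the drug has to reach the females at the intended concentration. Ivermectin is poorly soluble in water, sticks to plastic and degrades in light, but diluting it in plasma in amber glass addresses all of that. Every meal gets the same one percent addition to the same steer's fresh blood, so protein binding should be comparable. Very little DMSO remains, and the vehicle control would reveal harm from the solvent or heparin.

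The deaths also have to reflect the drug. One colony may take to the membrane less readily, but I keep only engorged females, so refusal cannot pass for tolerance. The smaller An. minimus might suffer more from fasting or handling, but estimating baseline mortality accounts for that. Ten days should capture delayed deaths, and three cohorts will expose an unusual batch.

The species may well swallow different amounts of blood. That would matter if I were claiming a difference in target sensitivity, but my model asks what happens to a mosquito feeding at a given blood concentration, and meal size is properly part of that response. Spiked blood also lacks a treated animal's metabolites, which makes these values specific to the parent drug without undermining the comparison.

I will run the protocol as written. If the LC50s separate clearly and consistently across cohorts, I will read that as a difference in these colonies' susceptibility to ivermectin in cattle blood.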